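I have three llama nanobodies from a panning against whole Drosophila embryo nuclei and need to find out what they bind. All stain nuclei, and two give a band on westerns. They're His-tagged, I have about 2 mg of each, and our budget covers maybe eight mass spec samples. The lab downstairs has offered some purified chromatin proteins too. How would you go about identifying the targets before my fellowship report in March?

I'd use each nanobody for a pull-down from embryo nuclear extract, then identify the targets by mass spec. Book the facility now, aiming to submit by January.

1. Couple 0.5 mg of each, plus an irrelevant nanobody, to NHS beads in amine-free buffer. Nickel beads bring down too much background.
2. Extract nuclei with Benzonase and 300 to 400 mM salt, then dilute to 150 mM and clarify.
3. Incubate 1 to 2 mg of extract with 20 µL of beads for two hours at 4 °C. Compare 150 and 500 mM salt washes by silver stain and western before spending any mass spec samples.
4. Submit duplicates of all three and the control, making eight. Look for proteins enriched with just one nanobody, matching its western band where available.
5. Confirm the best candidates by loss of signal after RNAi in S2 cells, or with tagged proteins.

Meanwhile, dot blot the purified proteins from downstairs, including intact complexes or nucleosomes if they have them. A hit could save you samples, although a blank excludes little. If either western band is near 15 kDa, run H2A plus H2B and H3 plus H4 beside the single histones. Comigrating partners may reassociate on the membrane, so even a clean band can depend on two proteins. If only a pair reacts, confirm by ELISA and by overlaying one blotted histone with its partner.

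Expect whole complexes to come down, so the top hit may be a partner. The western-negative nanobody probably needs a folded protein or an assembled complex, so keep its washes gentle. If it captures nothing, try light formaldehyde crosslinking, which mimics your staining conditions.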